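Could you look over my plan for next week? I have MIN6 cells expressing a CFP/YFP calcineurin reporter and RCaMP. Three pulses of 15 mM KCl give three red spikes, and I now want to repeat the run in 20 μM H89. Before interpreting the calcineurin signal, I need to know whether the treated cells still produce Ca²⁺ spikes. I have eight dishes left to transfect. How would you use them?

Give four dishes your current pair, and give four RCaMP plus the high-affinity indicator YC-Nano50. Leave the calcineurin reporter out of the second set, because YC-Nano50 also uses CFP and YFP.

You need that set because RCaMP can stay flat under H89 while spikes persist. The likely reason is affinity: early RCaMPs have a Kd near 1 μM, against about 50 nM for YC-Nano50.

Treat half of each set, adding H89 before the first pulse and including it in every wash. Use identical pulses throughout, and include buffer-only exchanges. Normalize RCaMP intensity and YC-Nano50's background-subtracted yellow/cyan ratio to baseline, then confirm that both follow every untreated pulse.

Score spikes from YC-Nano50 in both conditions, counting reversible, pulse-locked rises larger than the buffer response. If it alone responds, report that spikes persist in parallel cells but RCaMP misses them. If neither responds, exclude resting saturation of YC-Nano50 before reporting none detectable.

The supporting evidence is limited and uncalibrated, and YC-Nano50 can saturate, so avoid claiming that surviving spikes are unchanged.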